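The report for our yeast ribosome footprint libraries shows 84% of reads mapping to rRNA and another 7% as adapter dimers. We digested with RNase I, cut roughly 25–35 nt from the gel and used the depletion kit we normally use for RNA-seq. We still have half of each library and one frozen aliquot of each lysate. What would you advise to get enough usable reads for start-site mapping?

I'd rescue the existing libraries first. At most 9% of reads are usable, probably because RNA-seq kits miss many short rRNA fragments.

1. Check the mRNA reads for a 28 to 30 nt peak, triplet periodicity and low duplication. If these are poor, go straight to the lysates.
2. Remove dimers by PAGE, then sequence deeper. Around 200 million reads would give at most 20 million usable ones. For many libraries, Cas9 depletion of the dominant rRNA inserts may be cheaper.
3. If remaking, isolate monosomes, cut about 27 to 32 nt and subtract your most abundant contaminants with biotinylated antisense oligos. Add UMIs and remove unligated adapter.

Pilot any remake on fresh yeast before thawing your last aliquots, and calibrate P-site offsets for each read length on annotated starts.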